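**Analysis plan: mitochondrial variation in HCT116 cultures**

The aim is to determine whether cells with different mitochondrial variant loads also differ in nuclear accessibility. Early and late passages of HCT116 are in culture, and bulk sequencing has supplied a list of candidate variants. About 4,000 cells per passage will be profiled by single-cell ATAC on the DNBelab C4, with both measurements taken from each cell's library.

Libraries will come from whole cells fixed on ice for 10 minutes in 1 mL of precooled absolute methanol before permeabilization. We anticipate that over half of fragments will be mitochondrial. The 10x fixative, formaldehyde, would probably supply a fifth or less on C4, making variant loads noisier, and would lower transcription start site enrichment. Interference with amplification by crosslinks is one possible explanation. As this choice rests on little evidence, we will assess both metrics in a split sample before testing associations between variant load and accessibility.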